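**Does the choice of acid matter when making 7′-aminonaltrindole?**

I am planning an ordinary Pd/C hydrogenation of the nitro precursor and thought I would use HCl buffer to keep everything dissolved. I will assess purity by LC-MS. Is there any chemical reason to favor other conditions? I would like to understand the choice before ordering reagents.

Yes. With HCl buffer, some of your product ends up monochlorinated. Raney nickel and hydrazine give the clean amine, and the procedure is quicker and cheaper.

Why chlorination happens is less certain than the fact that it does. HCl is the likeliest source. Chlorine might substitute on the phenol ring, or the hydroxylamine formed during reduction might shed water and trap chloride on the formerly nitrated ring. Neither route is established, and a mass spectrum showing chlorination will not decide between them. The second would make other nitroarenes worth checking, but your choice is the same either way.

For each 690 mg, use 30 mL of ethanol, add 2 teaspoons of wet Raney nickel gradually, and follow with 561 μL of hydrazine dropwise. Allow 1 hour of stirring at room temperature under nitrogen with an outlet. Handle toxic hydrazine in a hood and never let the pyrophoric catalyst dry.

Pd/C in acetic acid is the fallback, with the crude checked for a 3:1 signal at m/z 464/466. If your lab permits them, order the nickel and hydrazine.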